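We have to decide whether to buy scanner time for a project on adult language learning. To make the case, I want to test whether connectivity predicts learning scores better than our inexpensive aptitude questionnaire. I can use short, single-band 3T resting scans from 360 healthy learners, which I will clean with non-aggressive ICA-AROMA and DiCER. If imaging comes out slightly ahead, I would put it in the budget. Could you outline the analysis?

Your purchase depends on a small accuracy margin, so you need to know how far accuracy moves with the data unchanged. On these scans, ICA-AROMA extracts different components at every fresh start, which alters cohort prediction accuracy and motion metrics. DiCER increases the variation, potentially to the size of a typical gain from switching pipelines. A narrow win from one run could vanish in the next, and locking the seed would merely preserve that draw.

Use one set of preprocessed images, one participant list and the same validation folds for both predictors. Start ICA-AROMA about ten times with different seeds. For each start, separately complete nuisance regression, DiCER, filtering, connectivity estimation and model fitting, then subtract the questionnaire's accuracy from the imaging accuracy. Also correlate each edge with mean framewise displacement across learners, recording the average correlation and its distance dependence. Allow about tenfold processing time.

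Give the budget committee the mean and range of every outcome, and request scanning on predictive grounds only if a worthwhile advantage holds across the runs.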